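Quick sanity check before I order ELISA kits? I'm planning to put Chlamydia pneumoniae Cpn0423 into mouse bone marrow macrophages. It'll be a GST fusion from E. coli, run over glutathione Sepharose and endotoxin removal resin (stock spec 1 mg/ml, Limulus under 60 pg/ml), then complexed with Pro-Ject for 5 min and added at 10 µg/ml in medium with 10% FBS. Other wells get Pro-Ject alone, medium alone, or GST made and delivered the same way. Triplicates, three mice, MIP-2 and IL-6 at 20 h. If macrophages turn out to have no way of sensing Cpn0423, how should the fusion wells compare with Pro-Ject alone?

Let's imagine we wrongly conclude that macrophages sense Cpn0423, with medium, Pro-Ject and GST wells all quiet. Working backwards, something stimulatory must have travelled with the fusion alone, which points to purification.

Could it be endotoxin? We dilute the stock a hundredfold, leaving under 0.6 pg/ml. Macrophages generally need roughly tens of pg/ml or more for substantial cytokine output, so the Limulus result would have to be badly underestimated. Good spike recovery would make that less likely still.

What about things Limulus misses, such as lipoproteins, peptidoglycan or nucleic acids? Pro-Ject could carry these inside, but general E. coli carryover should also raise the GST wells. To fool us, the fusion would have to bind a contaminant selectively or purify much less cleanly than GST. That is possible, but nothing here points to it. If we got a positive, we would check whether protease digestion abolishes it before crediting the protein.

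So, without sensing, we expect MIP-2 and IL-6 in the fusion wells to be about the same as with Pro-Ject alone and GST. All three may sit slightly above medium because of the lipid. Go ahead and order the kits.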